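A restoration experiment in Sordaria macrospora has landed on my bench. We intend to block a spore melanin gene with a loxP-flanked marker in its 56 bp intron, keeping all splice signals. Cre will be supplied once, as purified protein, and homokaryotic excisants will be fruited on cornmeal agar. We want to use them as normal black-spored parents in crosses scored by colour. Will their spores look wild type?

Continuing recombinase activity would be the standard worry, but a single dose of protein leaves no Cre gene to inherit.

I'm less comfortable with assuming that an addition is invisible because it lies in something destined to be cut out. When that something is small, the addition may disturb the cutting, and the gene may deliver less product. That mechanism is only a likely guess.

Here, 34 bp or more would remain in a 56 bp intron. I suspect the spores could darken late or incompletely, making us classify restored progeny as mutants. I can't be sure, because the evidence comes from Fusarium and labs disagree about it.

The practical point is that preserved splice signals don't ensure a short intron will tolerate loxP, whereas a scar just before the start codon can have very little effect. As the full cassette can silence from either position, I'll recommend inserting about 7 bp upstream, without deleting anything or creating a start codon.

Before any crosses, I'll verify that the insertion blocks spore colour. Then I'll fruit several PCR-confirmed excisants beside the wild type and disrupted parent from equal inocula, and fix our scoring day and threshold from how soon and how fully their spores darken.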